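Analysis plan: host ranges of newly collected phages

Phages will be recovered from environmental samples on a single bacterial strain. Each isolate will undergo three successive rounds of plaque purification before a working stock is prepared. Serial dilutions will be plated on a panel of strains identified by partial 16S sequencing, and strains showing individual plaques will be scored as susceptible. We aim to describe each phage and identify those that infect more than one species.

Scores will be assigned to working stocks until their purity has been checked. Plaque purification can leave unrelated phages together, and two narrow host ranges can then pass for one broad range. The frequency of this failure is not established, so we will examine every stock actually used on the panel.

The main check will be sequencing with de novo assembly. We will account for every well-covered contig, because keeping only the largest could discard a second phage. Reads spanning questionable regions will be reviewed for misassembly, and mixed base calls will be examined for close relatives collapsed into one sequence.

In parallel, we will measure capsids and tails of many intact particles by electron microscopy, viewing the distributions before taking means. Tails will be measured in full so that contracted sheaths do not create a false group.

Where two genomes accompany two particle types, we will compare the ratio of their tape measure gene lengths with the ratio of tail lengths. Approximate agreement will give a provisional pairing, provided the tail difference clearly exceeds the scatter. No pairing will be attempted for tailless particles or similar tails.

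Plaques from every susceptible strain will then be typed by genome-specific PCR, with uninfected lawn as the control. We will attempt to resolve mixtures on different hosts, then verify and rescore the resulting stocks. Conclusions about lysogeny will also wait, since a lytic companion could conceal it. Host identities will be confirmed because partial 16S sequences can be ambiguous even between genera.

A range will be credited to a single phage when there is one genome, one particle type and the same plaque identity on all hosts, acknowledging that rare contaminants may go undetected. Unchecked stocks will be reported as plaque-purified lysates of unconfirmed purity.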